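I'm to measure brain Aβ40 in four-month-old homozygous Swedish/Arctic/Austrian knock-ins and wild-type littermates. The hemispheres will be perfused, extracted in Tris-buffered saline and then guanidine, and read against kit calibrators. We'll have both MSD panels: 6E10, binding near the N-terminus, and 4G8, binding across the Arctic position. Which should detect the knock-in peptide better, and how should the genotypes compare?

One antibody faces an altered binding site and the other doesn't. That raises two separate questions: how little target can each assay see, and does it read that target as it reads the standard? A substitution may weaken binding without deciding sensitivity, which also depends on background and on which forms of the target are accessible.

So I can't deduce that 6E10 wins. Nor can I take 4G8's numbers at face value. It may show less Aβ40 in knock-ins than in littermates, and I could credit altered cleavage for what is really weaker binding.

My tentative expectation comes from reported experience: in these young homozygotes, 4G8 is the more sensitive panel, mutated epitope notwithstanding. The support is slight, and neither the margin nor the reason is known. I'll dilute identical pools on both panels, starting with neat soluble extract and guanidine extract at 1:20, with guanidine-matched standards, and check linearity and spike recovery. The littermates need 4G8, since it recognizes mouse Aβ. Before calling any genotype difference real, I'll read each group against its own synthetic peptide, Arctic or mouse.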